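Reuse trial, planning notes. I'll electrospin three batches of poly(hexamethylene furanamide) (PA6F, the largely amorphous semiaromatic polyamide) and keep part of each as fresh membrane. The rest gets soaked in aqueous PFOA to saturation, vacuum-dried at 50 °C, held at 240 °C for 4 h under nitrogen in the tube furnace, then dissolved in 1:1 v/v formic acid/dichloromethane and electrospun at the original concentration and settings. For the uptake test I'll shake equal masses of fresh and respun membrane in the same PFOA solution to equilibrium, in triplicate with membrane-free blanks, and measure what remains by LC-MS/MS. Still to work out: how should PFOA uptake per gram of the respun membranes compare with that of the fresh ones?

During soaking, the PA6F chains take up water and bind PFOA through noncovalent interactions. Drying at 50 °C removes the water. On the way to 240 °C, the polymer passes its glass transition, roughly 130 °C, so the largely amorphous fibres soften and fuse. That would impair direct reuse, but dissolution and respinning rebuild the fibres.

The more serious question is whether the chains survive four hours of heating. Substantial decomposition of this kind of polyamide generally requires temperatures well above 300 °C, while drying and nitrogen limit hydrolysis and oxidation. Some yellowing or acid-promoted scission is possible, but it would have to alter solubility or chain entanglement enough to change spinning. Damage on that scale is unlikely here.

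Meanwhile, PFOA spends hours about 50 °C above its boiling point. Fusion lengthens its escape path, and retained PFOA could occupy sites or leach during the next test. However, the softened polymer permits diffusion, so a thin sample under flowing nitrogen should lose most of its load. The chains then enter formic acid/dichloromethane, which disrupts their hydrogen bonds and erases the collapsed structure. Spinning at the original concentration and settings should restore similar fibre dimensions and accessible binding groups.

The respun membranes should therefore take up about as much PFOA per gram as the fresh ones, perhaps slightly less because of residual PFOA or small changes in fibre diameter. Material lost during transfers will reduce the mass of membrane recovered without reducing its uptake per gram.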